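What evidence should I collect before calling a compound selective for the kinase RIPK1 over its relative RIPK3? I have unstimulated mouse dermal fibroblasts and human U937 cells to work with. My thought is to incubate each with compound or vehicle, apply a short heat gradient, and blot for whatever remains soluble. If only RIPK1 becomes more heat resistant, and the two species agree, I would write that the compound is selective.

That sentence could give a dual inhibitor a selective label. In both of your cell types, the reference RIPK3 inhibitor GSK′872 at 20 µM causes no detectable change in RIPK3 melting by western blot, although it binds the purified kinase domain. Agreement between them would just repeat the same blind spot.

Keep the blots as evidence about RIPK1, and obtain purified RIPK3 kinase domain for the other half of the claim. Each 25 µl reaction needs 10 µg of mouse protein or 6.5 µg of human protein, plus SYPRO Orange, which fluoresces as the protein unfolds. Prepare threefold dilutions of your compound starting at 30 µM, alongside vehicle and 30 µM GSK′872. Ramp from 25 to 80 °C at 1 °C per minute and extract the melting temperatures.

Then measure kinase activity, again including GSK′872. If the reference shifts and inhibits RIPK3 and your compound does neither, write that it engages RIPK1 in cells and, judging from purified protein, probably spares the RIPK3 kinase domain.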